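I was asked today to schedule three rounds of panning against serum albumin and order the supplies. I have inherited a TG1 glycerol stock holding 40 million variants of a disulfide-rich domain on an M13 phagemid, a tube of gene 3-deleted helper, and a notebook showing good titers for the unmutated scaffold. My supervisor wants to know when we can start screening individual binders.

My schedule depends on having enough phage each round, and those titers describe only the scaffold. Superinfecting the library could give orders of magnitude less, perhaps because harmful variants reinfect producers through their pili. That mechanism is uncertain, and my library may be unaffected, so I will first superinfect small library and scaffold cultures side by side.

If the library falls short, I will electroporate its purified plasmids into F-negative cells already harboring the helper genome. I will keep TG1 for titering and recovering eluted phage, and budget a plasmid preparation and electroporation for every round.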